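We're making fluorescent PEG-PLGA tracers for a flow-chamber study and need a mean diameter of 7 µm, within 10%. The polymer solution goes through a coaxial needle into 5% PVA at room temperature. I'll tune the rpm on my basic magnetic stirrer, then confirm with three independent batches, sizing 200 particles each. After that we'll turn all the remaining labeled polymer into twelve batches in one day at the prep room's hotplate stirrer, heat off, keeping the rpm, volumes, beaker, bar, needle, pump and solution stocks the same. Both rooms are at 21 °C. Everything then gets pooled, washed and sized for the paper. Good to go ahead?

The PVA stabilizes the droplets, but it also sets the bath's viscosity and so loads the stir bar. The needle and pump deliver polymer while also setting the size of the drops that enter the bath. All of these carry over unchanged, as do the beaker and fill volume, so the three confirmation batches should cover their effects.

What does the hotplate do besides stir? It could warm the bath and alter viscosity and solvent evaporation, but with the heat off and both rooms at 21 °C, little remains beyond slight motor warmth. A long production day could also let the polymer stock concentrate, though ordinary capped storage handles that.

The hotplate also brings a different motor, magnet and speed control. Does the same rpm setting mean that the bar turns at the same speed? If both units regulate speed accurately and the bar stays coupled, it does, and the flow should match. But basic stirrers often have only a nominal scale, and their true speed can sag under load. Three good batches on yours would show that its setting is repeatable without showing that the number transfers.

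Would a modest mismatch matter? For breakup by turbulent stirring, diameter scales roughly as speed to the power of minus 1.2. Your beaker may not follow that exactly, but it suggests that a speed error of around 10% could use up the whole tolerance. The stirrers may well agree better than that, but nothing in the plan establishes it.

Then there is pooling, which averages out random batch variation but preserves any shift shared by all twelve. Washing may remove some fines, yet it cannot be relied on to rescue a wrong mean. You would first learn of the problem with all the labeled polymer spent.

Since the tuning has not been done yet, removing this risk costs no extra batches. Do the tuning and the three confirmation batches on the prep room's hotplate stirrer, then make the twelve on that same unit at that setting.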